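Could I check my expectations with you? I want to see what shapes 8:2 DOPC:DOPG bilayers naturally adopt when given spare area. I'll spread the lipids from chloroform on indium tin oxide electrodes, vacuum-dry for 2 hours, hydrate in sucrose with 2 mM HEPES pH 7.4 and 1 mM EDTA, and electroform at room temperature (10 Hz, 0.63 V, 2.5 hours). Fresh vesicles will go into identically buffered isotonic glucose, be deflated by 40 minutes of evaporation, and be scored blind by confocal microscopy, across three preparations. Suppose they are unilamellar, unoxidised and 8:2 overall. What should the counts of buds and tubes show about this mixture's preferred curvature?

A bilayer with identical leaflets and equivalent surroundings has zero spontaneous curvature, whatever its lipids' individual shapes. Buds and tubes therefore chiefly report differences between its two sides.

Electroformation was developed largely with zwitterionic phosphatidylcholines, and tacitly relies on both leaflets emerging alike. A single neutral lipid cannot become compositionally asymmetric, but anionic DOPG can redistribute relative to DOPC near an electrode. Flip-flop is slow at room temperature, so an imbalance can survive 40 minutes of deflation while the overall ratio remains 8:2. The weak buffer screens charge poorly, and a leaflet difference of a few mole percent could plausibly drive tubulation. Sucrose inside and glucose outside also introduce asymmetry, but at ordinary concentrations this should favour only gentle curvature.

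The counts will probably show many tubulated vesicles, most likely with inward tubes, reflecting leaflet asymmetry acquired during growth. They should not be read as the mixture's preferred curvature, which is near zero. Repeated preparations would reproduce the bias. The useful comparison is with gel-assisted vesicles grown without a field, and with electroformed vesicles aged for a day or more, using matched solutions and deflation. Fewer tubes in these would implicate the preparation.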